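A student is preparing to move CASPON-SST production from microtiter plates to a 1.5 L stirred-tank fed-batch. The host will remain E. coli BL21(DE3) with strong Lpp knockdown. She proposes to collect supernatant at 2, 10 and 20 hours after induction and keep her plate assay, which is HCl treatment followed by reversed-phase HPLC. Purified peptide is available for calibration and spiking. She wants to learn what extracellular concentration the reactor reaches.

**Question 1. Suppose the reactor samples gave almost no peak, while spiked standard gave a clear one. Could she conclude that little peptide was released?**

No. In stirred-tank cultures with strong Lpp knockdown, this assay often misses nearly all extracellular CASPON-SST, although SDS-PAGE shows it clearly. Enclosure in acid-resistant outer membrane vesicles is a likely but unproven reason. The spike shows that the instrument responds, without testing recovery of cell-made peptide. The assay does match the gel in microtiter cultures in low-density medium, but that gives no assurance for a reactor.

**Question 2. How should she obtain the concentration?**

She should use SDS-PAGE from the outset. After pelleting the cells, she reserves supernatant without acidifying or filtering it, which avoids losses in preparation. She heats it in SDS sample buffer and runs several dilutions on a 10–20% Tricine gel next to a dilution series of purified peptide. She includes supernatant from an equally old knockdown culture without product induction. Should that contain a strong band at the product's position, she confirms her band's identity before going further.

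She then measures the intact, Coomassie-stained peptide band within the standards' linear range. The titer estimate in g/L is the band's mass in micrograms divided by the microliters of original supernatant loaded. A band containing 1.2 micrograms from 3 microliters would mean 0.4 g/L.

**Question 3. When may she return to HPLC?**

She may return once it matches the gel on her own 2, 10 and 20 hour samples, and must compare again whenever medium, scale or knockdown strength changes. If HPLC is lower, she runs HPLC-prepared and untreated portions together, loading equal amounts of original supernatant. A vanished band directs her to sample preparation. A band that survives without a matching peak calls for identity confirmation before she faults the chromatography. In either case, she reports the gel estimate while revising the assay.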